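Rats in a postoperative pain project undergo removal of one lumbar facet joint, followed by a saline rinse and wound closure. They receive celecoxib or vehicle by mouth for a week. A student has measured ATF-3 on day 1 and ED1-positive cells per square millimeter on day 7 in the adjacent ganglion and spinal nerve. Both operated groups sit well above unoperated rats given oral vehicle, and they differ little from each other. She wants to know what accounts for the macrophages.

Each group mean is a baseline plus the changes caused by what the animals received. In general, operated vehicle animals differ from unoperated controls by S + C, where S comes from surgery and C from any implanted carrier.

When a collagen sponge delivers the treatment, C matters. Even soaked in buffer, it can recruit macrophages to neighboring neural tissue, and ATF-3 cannot separate the terms because surgery alone can raise that marker equally.

Here the doses are swallowed and no carrier lies in the wound. C is therefore zero, and the ordinary comparisons follow.

Surgical effect = operated vehicle mean − unoperated vehicle mean

Drug effect = operated celecoxib mean − operated vehicle mean

The student should average sections within each rat and calculate both differences with confidence intervals, treating ganglion counts, nerve counts and ATF-3 separately. If the first difference is clearly positive and the second is near zero, she can attribute the macrophages to the operation and report no detectable effect of celecoxib. Her existing groups are sufficient.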